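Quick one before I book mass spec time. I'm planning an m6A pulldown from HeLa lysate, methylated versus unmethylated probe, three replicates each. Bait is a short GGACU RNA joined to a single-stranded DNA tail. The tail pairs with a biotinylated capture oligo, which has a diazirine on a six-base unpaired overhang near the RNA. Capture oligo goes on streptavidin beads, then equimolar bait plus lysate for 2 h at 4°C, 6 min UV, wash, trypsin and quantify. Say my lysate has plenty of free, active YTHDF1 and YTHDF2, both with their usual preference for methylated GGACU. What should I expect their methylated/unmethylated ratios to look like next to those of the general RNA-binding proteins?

The thing that catches my eye is how close the capture oligo sits to the RNA, since a duplex, diazirine and bead could conceivably crowd out the readers. For that to erase the enrichment, though, they would have to cover the GGACU or leave too little room for a protein to dock. Your oligo pairs with the DNA tail, so the motif stays single-stranded. The YTH domain is compact and contacts only about five nucleotides, with the methyl group tucked into an aromatic cage. The diazirine is tiny and sits on a flexible overhang, which lets it move aside while staying within reach of a bound protein. Both probes also carry identical hardware, so a modest loss of access would reduce recovery on both sides and leave the methyl preference intact. I wouldn't redesign anything over it.

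Expect YTHDF1 and YTHDF2 to have ratios clearly above one and to be among your most enriched proteins. Several-fold to tenfold or so is a reasonable rough guess. Their affinity for methylated GGACU is about an order of magnitude higher, although background binding and high probe density on the beads can compress the measured ratio. Two hours at 4°C is ample for binding, and the UV step will fix a fraction of those complexes so that they survive washing. If either protein is undetected in the unmethylated samples, treat that as strong enrichment without putting weight on the exact number.

Most general RNA-binding proteins should cluster near a ratio of one, or zero on a log2 plot, along with proteins that bind the DNA or beads. They may be far more intense than the readers, but they see essentially the same surface in both pulldowns. A few may fall below one because methylation hinders their binding. Three replicates each should resolve the YTHDFs from that cloud, so go ahead and book the time.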